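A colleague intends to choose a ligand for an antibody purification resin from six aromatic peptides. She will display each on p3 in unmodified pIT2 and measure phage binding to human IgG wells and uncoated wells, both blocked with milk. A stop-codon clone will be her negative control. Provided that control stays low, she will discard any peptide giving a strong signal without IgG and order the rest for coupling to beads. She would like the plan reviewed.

The plate layout is sound, but the discard rule could lose a good ligand. On the vector's 27-residue His/myc linker, a selective hydrophobic peptide can stick to wells containing only milk. A quiet stop-codon control does not pin that on the peptide, since those phage display no linker either.

She should give each sticky candidate a second test. Inverse PCR can remove the tagged linker and leave exactly three alanines joining the unaltered peptide to p3. She should then repeat the IgG and milk-only wells, keep the non-displaying control, and use an anti-phage antibody now that the tags are absent.

Much lower background with retained IgG binding is established for a single aromatic nine-residue peptide, and the repeat will show whether hers behave likewise. It will not distinguish an effect of length from an effect of the tags, but her choice does not require that.

Candidates that bind cleanly at the outset need no recloning. She should call a peptide nonspecific if it binds milk as strongly as IgG both on three alanines and in synthetic form.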